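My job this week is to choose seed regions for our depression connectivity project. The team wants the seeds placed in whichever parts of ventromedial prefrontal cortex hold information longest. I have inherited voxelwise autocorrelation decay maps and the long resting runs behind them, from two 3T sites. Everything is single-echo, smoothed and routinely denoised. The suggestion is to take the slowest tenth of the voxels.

Picking the slowest voxels might just select the worst signal, and every connectivity map would inherit that mistake. Noise near the sinuses can prolong autocorrelation. Not every lab finds this, so I'll first plot decay against temporal signal-to-noise ratio, meaning each voxel's pre-denoising mean over its standard deviation. Then I'll regress that ratio out at each site separately and correlate the residual maps. If they agree, I'll place seeds where both remain high. Even those seeds are provisional, since anatomical artifacts can repeat across scanners.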